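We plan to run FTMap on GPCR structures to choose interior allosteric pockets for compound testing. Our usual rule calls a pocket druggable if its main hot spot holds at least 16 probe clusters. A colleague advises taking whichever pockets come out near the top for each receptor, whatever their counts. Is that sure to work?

Yes, it usually recovers known interior sites, mostly in modulator-bound crystal structures, but it cannot guarantee new ones. Without it, you lose a sizeable minority of real pockets, some holding only about ten clusters.

1. Map the seven-helix domain with FTMap and FTSite, since either can miss a site.
2. Keep pockets in either program's top three, even below 16.
3. Sum hot spots centered under 5 Å apart and add new top-three pockets, which rescues some known sites.
4. Remove orthosteric and lipid sites, which can rank first.
5. Test the remainder, because only experiments confirm binding.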